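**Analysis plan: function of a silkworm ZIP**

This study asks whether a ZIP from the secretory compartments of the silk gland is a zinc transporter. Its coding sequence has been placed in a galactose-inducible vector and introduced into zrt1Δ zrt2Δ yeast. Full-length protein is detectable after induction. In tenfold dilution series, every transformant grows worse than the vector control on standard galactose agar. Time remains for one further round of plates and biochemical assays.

The customary response is to blame overexpression, or to assume that the secretory pathway is starved and supply zinc. Both overlook the possibility that a working organellar ZIP puts too much zinc into the cytosol, even when uptake is deficient. Moreover, if supplementation worsens growth, we cannot distinguish that explanation from two unrelated injuries. We will record the present result as unresolved and proceed as follows.

1. **We will test chelator rescue first.** Matched dilutions of both strains will go onto galactose agar with and without 20 µM TPEN, with lower doses available in case the control grows badly. EDTA is no substitute, as it mainly binds zinc outside the cell.

2. **We will score the silkworm strain against itself.** It must grow better on TPEN than on plain agar, as well as gaining on the control. Convergence caused only by a weakened control fails this test. Improvement carries the most weight because further zinc deprivation should do nothing for expression toxicity.

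3. **We will add a 3 mM ZnCl₂ plate if capacity allows.** Milder doses could miss an effect. Sensitivity would reinforce TPEN rescue without implying that the protein reaches the plasma membrane. Recovery would point toward organelle depletion. If both treatments are ineffective, transport remains unresolved.

4. **We will examine both compartments in induced cells.** Transport predicts values below the vector's for ZRT1 promoter-luciferase, which cytosolic zinc represses, and for alkaline phosphatase, which depends on secretory zinc. Phosphatase reactions will contain equal lysate protein and p-nitrophenyl phosphate and be read at 405 nm. Low activity alone cannot identify what limits growth.

5. **We will limit the claim.** Rescue by itself warrants "consistent with zinc transport into the cytosol." Agreement from steps 3 and 4 strengthens it. The readouts are indirect, the pattern is known from just one ZIP, and TPEN captures other metals, so confirmation should include restoring zinc and testing a transport-dead protein.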